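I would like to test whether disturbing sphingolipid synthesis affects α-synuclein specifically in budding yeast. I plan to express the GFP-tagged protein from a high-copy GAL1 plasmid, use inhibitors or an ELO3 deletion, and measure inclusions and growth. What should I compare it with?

The customary comparison is soluble GFP, but it misses effects that come with membrane attachment. With sphingolipid synthesis disrupted in your system, GFP bearing a short plasma membrane anchor forms inclusions in most cells while soluble GFP stays diffuse. It also hampers growth with fumonisin B1 or ELO3 deletion.

Add the Ras2 tail to GFP's C terminus and run it beside soluble GFP, α-synuclein and empty vector, at similar protein levels, with and without each perturbation. Assess inclusions and growth separately, and claim no specificity for a readout where anchored GFP responds similarly.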